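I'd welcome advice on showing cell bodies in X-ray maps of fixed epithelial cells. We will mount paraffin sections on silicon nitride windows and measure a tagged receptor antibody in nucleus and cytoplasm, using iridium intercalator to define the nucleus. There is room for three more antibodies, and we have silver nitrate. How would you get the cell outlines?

Start from the fact that your nuclear mask depends on a stain that must survive whatever you add next. Counterstains can fall out of solution together even when their emission lines are far apart, putting false patches in both maps.

An iridium patch over cytoplasm would be classed as nucleus, and you could assign cytoplasmic receptor to the wrong compartment.

I would therefore avoid the silver nitrate. Applied after an iridium intercalator, as little as 10 µM can generate flakes holding both metals. The chemistry is unexplained, and the nuclear map stays corrupted if you discard the silver one. Spend two spare places on pan-cytokeratin and CD44. Scale each between its 0.5th and 99.5th percentiles, clip to between zero and one, and average them if both cover your cells well. Use the third for histone H3, to check the iridium mask.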